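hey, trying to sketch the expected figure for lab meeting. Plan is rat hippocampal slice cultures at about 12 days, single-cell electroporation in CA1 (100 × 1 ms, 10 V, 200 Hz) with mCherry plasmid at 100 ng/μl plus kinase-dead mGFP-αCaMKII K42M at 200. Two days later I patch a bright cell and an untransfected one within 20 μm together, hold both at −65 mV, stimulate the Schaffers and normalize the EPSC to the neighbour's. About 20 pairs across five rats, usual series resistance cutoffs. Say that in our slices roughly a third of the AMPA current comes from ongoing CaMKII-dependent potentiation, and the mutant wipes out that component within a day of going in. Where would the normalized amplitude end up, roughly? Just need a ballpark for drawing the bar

I'll start with the neighbour as 1. If a third of its AMPA current depends on ongoing CaMKII activity and the mutant removes that within a day, two thirds remains when you record on day two.

What does that comparison rely on? Evoked Schaffer recording comes from acute slices, where it assumes a clean monosynaptic response, and pairing adds the assumption that adjacent cells receive similar input on average. Slice cultures keep the layered CA3 to CA1 pathway and are the usual preparation for these paired comparisons, but they do grow extra recurrent connections. Late polysynaptic or inhibitory currents could therefore blur the amplitude. With modest stimulation and a measurement of the early EPSC, I wouldn't expect much shift in the ratio, and at −65 mV magnesium block keeps the NMDA contribution small.

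I also wonder whether electroporation or protein load could weaken the transfected cell, since its neighbour experiences neither. To pull the bar from 0.67 to 0.5, that would have to remove another quarter of the remaining current. These are ordinary single-cell electroporation pulses with a short expression period, and healthy cells expressing fluorescent markers generally transmit much like their neighbours, so a loss that large seems unlikely. Marker-only pairs would document that, but I wouldn't lower the prediction for it.

Finally, could a red cell lack the mutant? Both plasmids enter from the same pipette, with the mutant at twice the mass concentration, and you're choosing bright cells. Even one failure in ten would only move the mean to 0.70.

I'd draw the bar at about 0.67 against a neighbour value of 1, a reduction of roughly a third. Individual pairs will scatter widely, so an observed mean of roughly 0.55 to 0.8 from 20 pairs would fit that expectation.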